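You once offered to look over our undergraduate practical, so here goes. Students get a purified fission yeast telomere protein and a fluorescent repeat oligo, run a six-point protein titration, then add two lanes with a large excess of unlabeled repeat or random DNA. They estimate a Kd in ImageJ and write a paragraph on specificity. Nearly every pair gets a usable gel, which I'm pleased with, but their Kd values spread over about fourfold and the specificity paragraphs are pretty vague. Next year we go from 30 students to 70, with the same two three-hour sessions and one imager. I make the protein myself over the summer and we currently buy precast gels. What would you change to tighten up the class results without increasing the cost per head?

I'd standardize the pipetting and analysis first, as they are the likeliest sources of spread. To see which matters more, reanalyze this year's images yourself. If the spread shrinks, it's mostly analysis.

1. Supply ready-made protein dilutions from one batch, frozen in single-use aliquots, plus a probe master mix. Keep transfers at 5 µL or more.
2. Center the six points on your own measured Kd, using threefold steps and an additional zero. Keep the probe well below Kd if the signal allows, and otherwise use a quadratic fit.
3. Give everyone the same ImageJ background method and fitting spreadsheet, using bound divided by bound plus free in each lane.
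4. Replace the paragraph with prompts: what fraction stayed bound with each competitor, what does that show, and what remains untested (the complementary strand and duplex, for example)? A large excess of a weak competitor can also abolish the shift, so losing it in both lanes wouldn't show that the protein is nonspecific. Give different pairs different competitor excesses at the same subsaturating protein concentration, and add a cheap point mutant oligo, so that pooled data give competition curves. Students can then compare how much of each competitor halves the bound fraction.
5. Put two pairs on each 20-well gel if your tanks allow, or cast your own the day before. Either saving should cover the extra oligo.
6. Run and image in session one, with staggered starts and fixed, nonsaturating settings. Eighteen gels at three minutes each take about an hour. Use session two for fitting and comparing class results.

Have a demonstrator trial it first, and keep that image for anyone whose gel fails. Agreement within twofold would be a good result.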